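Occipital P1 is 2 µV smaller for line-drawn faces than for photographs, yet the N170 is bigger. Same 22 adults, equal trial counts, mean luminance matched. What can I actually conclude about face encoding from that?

You can conclude that early visual responses are sensitive to image format, assuming both differences are reliable, but not yet that drawings are encoded as faces any better or differently. Matching mean luminance leaves contrast and spatial frequency unmatched, and P1 responds strongly to both.

I'd consider three explanations, in this order:

1. The P1 difference carries over into the N170. A waveform that is 2 µV less positive at P1 may simply stay more negative. Measure both components at the same occipitotemporal electrodes, such as P7/P8 and PO7/PO8, and compare P1-to-N170 peak-to-peak amplitudes. If the effect disappears, one sustained shift could explain both findings. If it survives, a simple offset is insufficient, although overlap can still contribute.

2. Image properties affect each component separately. Drawings lose shading and low spatial frequencies while emphasising edges and often the eyes. Compare RMS contrast and amplitude spectra across the sets, and check whether these predict amplitude within each format. Fine detail can also evoke a negativity at O1, O2 and Oz that overlaps P1, making it look smaller or even reversing it. This varies between setups with high-pass faces and may not apply to drawings, so plot each format separately at those sites. If the drawings give a negative peak, measure both formats at PO7/PO8, checking that P1 is positive there.

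3. Drawings place different demands on face processing. This is plausible, but a larger N170 doesn't mean better encoding, since inverted faces often enlarge it while being harder to recognise. A delayed N170 and poorer performance would fit greater difficulty without proving it.

The quickest check is to plot the drawing-minus-photograph difference wave and its scalp maps. One continuous negativity with a stable occipital distribution favours carryover, whereas a second, more lateral deflection around 170 ms suggests an additional effect. Check latencies too, as a shifted peak can mimic an amplitude change in a fixed window.

To make a claim about faces, run faces and houses in both formats, with contrast matched, and test the category-by-format interaction. Adding inversion would probe configural processing, while an identity task would test recognition.

For now, you could write: "Line drawings elicited a smaller P1 and a more negative N170 than photographs, which may reflect low-level image differences as well as face processing."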